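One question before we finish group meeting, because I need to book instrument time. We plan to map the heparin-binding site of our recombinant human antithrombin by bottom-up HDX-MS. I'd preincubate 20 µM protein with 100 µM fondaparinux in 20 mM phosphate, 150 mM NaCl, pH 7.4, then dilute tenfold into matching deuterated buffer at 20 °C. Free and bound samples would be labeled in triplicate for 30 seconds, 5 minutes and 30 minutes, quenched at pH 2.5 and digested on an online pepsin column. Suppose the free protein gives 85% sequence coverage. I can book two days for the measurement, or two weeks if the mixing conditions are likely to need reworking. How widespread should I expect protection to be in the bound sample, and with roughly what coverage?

I first need the complex to survive dilution. Labeling leaves 2 µM antithrombin and 10 µM fondaparinux, so at least 8 µM ligand is free. With a typical dissociation constant near 50 nM at this salt concentration, occupancy is about 99%. Recombinant glycosylation could weaken binding severalfold without changing that much, and nothing stated suggests a large latent or cleaved fraction.

Could the mixture aggregate and look protected everywhere? Long heparin chains can bridge proteins, but fondaparinux is a single pentasaccharide that forms a soluble one-to-one complex, so I don't expect that.

At the quench, the protein becomes strongly positive while the sugar's sulfates stay negative. That could cause precipitation or hinder pepsin in the bound sample alone. But this ligand is short, dilute and only in fivefold excess, with salt present to screen it, which gives me little reason to forecast serious losses. Further downstream, free sugar should mostly wash through the trap. The lysine-rich binding peptides and any glycopeptides may be awkward to recover, but that is already reflected in the free protein's 85%.

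What will those peptides report? Contact should protect helix D, the adjoining helix P region, the start of helix A and parts of the N-terminus. Binding also activates antithrombin allosterically, extending helix D, closing sheet A and expelling the reactive loop hinge. Some distant protection, and possibly increased exchange near the hinge, would therefore be real without marking additional contacts.

I expect strong protection in a limited cluster of peptides around the binding site, smaller changes in the coupled regions, and little difference across much of the protein. Bound coverage should be about 80 to 85%, with nearly the same peptides as the free sample. I'm confident the mixing conditions will work, though less sure how far the allosteric changes will extend, and I'd book the two days.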